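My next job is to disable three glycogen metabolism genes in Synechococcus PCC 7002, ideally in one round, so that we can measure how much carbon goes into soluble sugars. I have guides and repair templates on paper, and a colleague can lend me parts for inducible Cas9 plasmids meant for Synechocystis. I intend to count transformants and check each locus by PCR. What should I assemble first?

Three targets on one plasmid is what matters here. My instinct would be to protect transformants by putting a degradation tag on Cas9. In Synechocystis PCC 6803, though, that version manages easy edits and seldom changes even one site out of three. The likely explanation is too little Cas9 after induction to deal with every chromosome copy.

The better starting design there is Cas9 with no tag, behind Ptrc, the whole Ptrc leader and riboswitch B. It goes on an RSF1010 plasmid with the repair templates and weakly expressed guides. Even then, few colonies carry all three edits, including after a second induction.

Its performance in other hosts isn't established, so in 7002 my first round will be a pilot. I'll select without inducer, put fresh colonies straight onto 0.25 mM theophylline, and pick green ones at 10–14 days. Then I'll test each locus for loss of the wild-type allele. A nearly empty plate won't count as success, nor a crowded one as failure. I'll assemble the untagged version and let those PCRs decide whether we adopt it.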